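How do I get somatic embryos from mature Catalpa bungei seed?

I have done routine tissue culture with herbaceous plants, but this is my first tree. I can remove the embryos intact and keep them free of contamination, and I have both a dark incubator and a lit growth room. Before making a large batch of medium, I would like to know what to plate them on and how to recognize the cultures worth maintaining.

Start on MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), and keep the green, compact callus. You may be used to applying 2,4-D with a trace of cytokinin and picking yellow, crumbly tissue. With this material, that is likely to leave you only brown callus that dies after transfer.

Make the starting medium at full strength, with 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. Lay the embryos on it intact and use your dark incubator at 25°C. As the cotyledons, hypocotyl and plumule grow out, separate them onto more of the same medium. Tally each callus color on day 20 and refresh the plates every three weeks. Expect a little over half to give green callus, which will not look embryogenic yet.

Next, put the firm green pieces on DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Give them 16 hours of light daily at about 50 µmol/m²/s. Around half should become yellow-green and compact. Don't skimp on NAA, as a mere trace gives far fewer.

Finally, shift the yellow-green pieces to 1.5-strength or ordinary MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Stick to that BA level, and do change the salts, because DKW does not appear to support this last step. Perhaps one piece in six will be embryogenic 20 days later. Multiplying the three rates gives only a few successes per hundred explants, so plate generously.

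This advice rests on a single genotype, and it doesn't rule out yellow callus or 2,4-D under other conditions. Check your seed by inducing with 1.0, 1.5 and 2.0 mg/L BA, each in three replicates of about 27 explants. If green rates are close, take the level with less browning, then verify that it leads to embryos.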